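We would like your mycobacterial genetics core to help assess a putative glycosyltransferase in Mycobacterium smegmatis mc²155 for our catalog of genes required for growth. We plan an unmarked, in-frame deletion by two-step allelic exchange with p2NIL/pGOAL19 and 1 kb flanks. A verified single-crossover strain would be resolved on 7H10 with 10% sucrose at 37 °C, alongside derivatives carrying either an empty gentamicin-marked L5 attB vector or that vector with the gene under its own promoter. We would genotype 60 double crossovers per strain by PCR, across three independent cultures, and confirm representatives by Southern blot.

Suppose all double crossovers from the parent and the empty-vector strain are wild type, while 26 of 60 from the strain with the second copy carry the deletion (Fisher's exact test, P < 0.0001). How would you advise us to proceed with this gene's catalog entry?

Recovering 26 deletions with a second copy tells me that the flanks recombine well and that the deletion can be made. At that frequency, I would expect about 52 among the 120 colonies from the other two strains, so chance is no explanation for finding none. The empty vector rules out an effect of integration or the gentamicin marker, and rescue by the gene alone makes polarity very unlikely. I am confident that losing this gene is a severe disadvantage in your procedure.

What I still have to ask is whether the procedure represents ordinary growth. Ten percent sucrose is about 0.3 M, enough to roughly triple the osmolarity of the medium, and every candidate mutant had to form a colony on it. A glycosyltransferase may well build part of the envelope, so its loss could be tolerable on plain 7H10 and prohibitive under that stress. The second copy would rescue either defect, giving the same counts.

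Slow growth could also produce this result. A visible colony takes around 24 doublings, or three days at three hours each. A mutant doubling every nine hours would need nine days, and would already have been diluted by its neighbors in the culture before plating. Zero out of 120 only places deletions below about 2.5% of the colonies available to pick. More PCR or Southern blots would not resolve either possibility, because they examine survivors of the same selection.

The gene may well be essential, but I would enter it for now as "deletion recovered only with complementation on 7H10 with 10% sucrose at 37 °C." To settle the entry, I would take one of your complemented deletion strains and replace its L5 vector with a differently marked empty vector, alongside a gene-bearing version, selecting on sucrose-free 7H10 at 37 °C. I would keep the plates for three weeks and genotype any empty-vector survivors for a retained copy. If the gene-bearing swap gives hundreds of colonies and the empty swap gives no true nulls, list the gene as required for growth under those conditions. If nulls grow, list it as dispensable, with whatever growth defect they show.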